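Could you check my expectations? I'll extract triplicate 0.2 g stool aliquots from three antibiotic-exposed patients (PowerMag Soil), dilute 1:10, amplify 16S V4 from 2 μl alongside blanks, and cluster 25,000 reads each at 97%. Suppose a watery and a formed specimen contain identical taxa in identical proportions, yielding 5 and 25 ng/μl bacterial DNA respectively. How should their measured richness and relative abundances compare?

I'll start with what the dilution leaves in each reaction. Two microlitres at 1:10 gives 1 ng from the watery specimen and 5 ng from the formed one. Even 1 ng is roughly 200,000 bacterial genomes, usually with several 16S copies each. A taxon at 0.01% would supply dozens of templates but only two or three reads, so sequencing depth limits detection in both.

Next I wonder what the kit reagents, water and plastics add. Their background DNA will count about five times more in the watery sample. However, roughly tens to hundreds of contaminant copies against nearly a million genuine ones would yield only a handful of reads at most. Reaching 1% would take thousands to ten thousand copies per reaction, which should be conspicuous in the blanks.

I also consider whether the chemistry treats the two materials differently. Bead beating can under-recover tough cells, but the same taxa face the same bias. The magnetic beads can carry over ethanol or stool inhibitors, but inhibitor removal, washing and tenfold dilution should leave too little to matter. A fivefold template difference amounts to only two or three PCR cycles, so I expect little difference in amplification bias or in chimeras surviving filtering.

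I would therefore expect essentially the same richness and relative abundances at 25,000 reads, with differences comparable to those among the triplicates. A few rare OTUs will appear or disappear by chance, but the watery specimen's lower yield should not make it look materially richer or poorer.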